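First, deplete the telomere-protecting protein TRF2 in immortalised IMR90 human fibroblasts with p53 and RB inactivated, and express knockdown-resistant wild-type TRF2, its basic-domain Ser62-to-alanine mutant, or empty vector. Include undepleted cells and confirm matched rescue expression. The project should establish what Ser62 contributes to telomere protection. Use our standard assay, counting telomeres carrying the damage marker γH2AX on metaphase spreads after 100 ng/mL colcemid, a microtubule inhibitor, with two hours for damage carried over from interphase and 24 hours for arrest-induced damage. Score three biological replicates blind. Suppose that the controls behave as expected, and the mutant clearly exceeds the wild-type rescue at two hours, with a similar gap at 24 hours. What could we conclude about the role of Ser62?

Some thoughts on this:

An excess at two hours that stays about the same at 24 invites us to say that Ser62 protects telomeres in interphase and contributes nothing during arrest. First we need to know that the excess belongs to the mutation. Knockdown leaves some endogenous TRF2, but both rescues share that remainder, and it would tend to hide a defect. With matched expression and well-behaved controls, it is unlikely to create one.

Residual p53 or RB activity could keep the most damaged cells from reaching metaphase. That would also shrink the mutant's excess, so it does not threaten the finding that protection is impaired.

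The timing is more troublesome. Cells collected after two hours of colcemid have already passed through prophase and spent anywhere from minutes to two hours arrested. We treat their damage as inherited because wild-type telomeres take many hours to become deprotected, making the mitotic contribution small. But that calibration need not hold for a mutant. The basic domain helps stabilise telomere loops, which open during arrest under the influence of Aurora B. If changing Ser62 makes them vulnerable on mitotic entry, γH2AX can spread within minutes, turning a brief exposure into a fully scored focus well inside our two hours.

Would the similar gap at 24 hours exclude this? A steadily faster rate of deprotection should widen the gap, so that version is less likely. However, a susceptible subset of telomeres opening early would give a constant offset, as could faster opening that approaches a plateau. Inherited damage predicts the same pattern, and both our samples come from arrested cells.

We could therefore conclude fairly confidently that the alanine substitution weakens telomere protection, while leaving open when it acts. An interphase defect is plausible, but there is a real risk of misassigning an early mitotic one. Before naming the phase, we should score telomeric γH2AX in untreated interphase cells, including G2, where an excess over wild-type rescue would support inheritance and its absence would point towards mitosis.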